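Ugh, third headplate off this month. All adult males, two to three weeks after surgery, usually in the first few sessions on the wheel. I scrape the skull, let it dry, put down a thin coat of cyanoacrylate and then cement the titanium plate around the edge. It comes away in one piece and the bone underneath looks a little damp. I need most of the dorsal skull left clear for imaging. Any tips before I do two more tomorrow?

Your bond is probably failing at the bone, where leftover periosteum or seepage undermines the cyanoacrylate until running pulls it free. Tomorrow I'd make three changes:

- Scrape until the skull stays uniformly matte, stop all oozing, and seal the skin edges with Vetbond to keep fluid out.
- Bond the plate with C&B Metabond directly on bare bone. Etch only the rim for about 30 seconds, rinse and dry. Clear-coat the center afterward.
- Extend the cement onto the occipital and nasal bones for grip outside your field.

Allow a week's recovery, start with 5 to 10 minute sessions, and check that the clamps don't twist the plate.

Inspect the failed caps too. A soft film suggests tissue regrowth, while pus or pitted bone needs your vet. If plates still loosen, add two small screws behind lambda.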